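Dear student,

To map which stretches of DNA are accessible, people let an enzyme tag them inside nuclei. A hotter reaction worsens promoter signal in untreated nuclei, yet improves it in formaldehyde-fixed ones, perhaps because crosslinks protect them. Copying the standard temperature therefore sells fixed material short.

Plant scientists have a similar difficulty when ranking enzymes by how well they soften leaves. Some prefer acid and others alkali, so whoever picks the common buffer may unwittingly pick the winner, and discard an excellent enzyme from the other end of the range.

In both cases, what counts as best depends on a setting that is easily inherited without thought. Now to your project.

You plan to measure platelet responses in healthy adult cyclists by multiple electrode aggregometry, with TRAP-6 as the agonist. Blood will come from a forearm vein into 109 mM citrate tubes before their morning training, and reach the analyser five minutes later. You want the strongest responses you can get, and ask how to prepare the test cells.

You must choose among recipes whose reputations come from another setting, and such rankings often travel badly. Your blood's freshness corresponds to fixation, and the diluent to the reaction temperature. If you reason that citrate binds calcium and simply add some back, you will probably lose signal. Nor can you give each candidate its ideal conditions, as the plant scientists do, while your schedule is fixed.

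The rest cannot be deduced, and its cause is unknown. Saline with 3 mM CaCl₂ helps rested blood, but at five minutes its TRAP response is down by about 30%. Plain saline is already at full strength, and appears to give more aggregation. So put 300 µL of warm 154 mM NaCl, without calcium, and 300 µL of blood in each cell. The evidence is limited, so first run both diluents on several split samples at five and 30 minutes. If your working delay becomes 30–120 minutes, change to calcium.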